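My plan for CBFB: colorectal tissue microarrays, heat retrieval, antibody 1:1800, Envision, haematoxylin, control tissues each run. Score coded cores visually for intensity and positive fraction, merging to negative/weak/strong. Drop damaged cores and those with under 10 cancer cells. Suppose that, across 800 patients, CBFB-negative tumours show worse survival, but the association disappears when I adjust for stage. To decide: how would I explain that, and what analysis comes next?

An association that vanishes after stage adjustment implies that CBFB-negative tumours are concentrated at advanced stages, with similar survival to other tumours of the same stage. Loss might promote progression, making stage a mediator, or merely accompany it, making stage a confounder. Both produce this pattern.

Visual scoring could misclassify some tumours. With coded cores and three broad categories, however, disagreement should be largely unrelated to outcome and would tend to weaken associations. To create this pattern, errors would have to track stage substantially, which is unlikely here.

A second concern is mistaking lost significance for a lost effect. Even among 800 patients, precision depends on deaths in the negative group. As an illustration, a hazard ratio falling from 1.6 to 1.05 shows real attenuation, whereas one falling to 1.45 with an interval just crossing one does not. Comparing both models in the same patients settles this.

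With an adjusted estimate near one, the explanation is that CBFB loss marks more advanced disease but shows no prognostic value independent of stage. The next analysis is to tabulate CBFB against stage and its T, N and M components, then examine survival within stages and fit a stage-stratified Cox model including age, site and, where available, mismatch repair status and treatment. The adjusted confidence interval shows how much independent effect remains possible. Both crude and adjusted estimates should be reported, with any mediation analysis treated as exploratory, because CBFB and stage measured at the same resection cannot establish which changed first.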